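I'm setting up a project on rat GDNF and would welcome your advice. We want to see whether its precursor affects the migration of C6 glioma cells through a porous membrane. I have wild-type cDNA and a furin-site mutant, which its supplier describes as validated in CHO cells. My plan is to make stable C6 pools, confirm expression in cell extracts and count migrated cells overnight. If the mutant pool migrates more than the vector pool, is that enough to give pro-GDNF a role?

Not yet, because the supplier's validation describes what CHO cells do with the mutant. The warning comes from human GDF15. Its R193A cleavage-site mutant gives more precursor and less mature protein in the medium of SW480, HCT116 and LoVo, while Caco-2 still produces a mature-sized band. I can't say that rat GDNF will behave likewise, but you should assume C6 may release mature protein until you have checked.

Start by adding a C-terminal tag to both wild type and mutant. That end stays with the mature domain after cleavage, so one antibody will show both precursor and product. It also matters because C6 cells make GDNF themselves, and a GDNF antibody would mix theirs with yours.

Next, express the two constructs in C6 side by side and harvest the conditioned media. Give this priority over the extracts. In the colorectal lines, even wild-type GDF15 appears almost entirely as precursor inside the cells, with the mature form mainly outside. An extract can therefore look clean while processing goes on.

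Then run both media on one reducing gel, blot it and probe for the tag. Find the mature band in the wild-type lane and look across to the mutant. A band of about that size in both lanes means the mutation does not fully block processing in C6.

Should that happen, the first thing to try is reading through the whole precursor for backup convertase motifs, which are two arginines with two residues between them. Include the mature domain as well as the region around your mutation. This takes minutes, but it only gives you suspects and cannot show what C6 actually cuts.

Finally, let the blot set your wording. If mature protein persists, call the mutant processing-impaired at most and don't assign migration to the precursor alone. If it is negligible, go ahead and use the mutant as your pro-GDNF reagent in C6.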